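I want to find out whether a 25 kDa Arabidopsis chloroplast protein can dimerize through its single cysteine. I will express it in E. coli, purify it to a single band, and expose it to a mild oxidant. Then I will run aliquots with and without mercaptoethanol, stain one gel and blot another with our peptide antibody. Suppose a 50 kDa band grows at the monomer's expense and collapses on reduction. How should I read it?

A reductant-sensitive band at 50 kDa deserves a moment's thought. In total Arabidopsis leaf extract probed for Rubisco activase, leaving out reductant strengthens a signal at the Rubisco large subunit, probably because antibody sticks to that very abundant protein. If I were loading leaf extract, I would provisionally call a band at that position background and want an unreduced knockout lane.

But my sample is a purified protein made in E. coli, which has no Rubisco. Whatever produces the extra signal in leaves, there is no large subunit or other leaf protein in these lanes to produce it. A knockout plant would tell me nothing about this tube.

The ordinary reading applies. A species of twice the monomer's mass that forms with oxidant, depletes the monomer and returns to monomer on reduction is a disulfide-linked dimer. I'll load equal amounts, leave empty lanes so the reductant cannot spread into the unreduced samples, and estimate the dimer fraction from the stained gel. If the bands behave as supposed, I'll record that the purified protein dimerizes through its cysteine.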